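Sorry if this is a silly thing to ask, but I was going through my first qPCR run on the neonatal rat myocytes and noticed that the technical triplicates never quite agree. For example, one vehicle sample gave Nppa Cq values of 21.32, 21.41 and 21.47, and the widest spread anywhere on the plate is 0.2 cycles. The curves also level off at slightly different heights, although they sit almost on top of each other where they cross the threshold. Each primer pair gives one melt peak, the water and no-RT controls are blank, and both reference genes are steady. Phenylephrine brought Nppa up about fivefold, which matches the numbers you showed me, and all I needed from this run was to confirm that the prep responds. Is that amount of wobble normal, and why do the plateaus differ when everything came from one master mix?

Yes, that's completely normal, and your triplicates are tight. A spread of up to about 0.3 cycles is good, and tiny pipetting differences easily account for yours.

Plateaus vary because, late in the run, reagents become limiting and accumulated product slows the reaction, so small differences in volume and temperature show up even with one master mix. The optics and seal also differ slightly between wells. Cq is measured earlier, during exponential amplification, where your curves overlap, so plateau height doesn't affect your result.

With clean controls, single melt peaks, steady references and the expected fivefold rise in Nppa, you've shown that the prep responds. Average the triplicates, count them as one sample, and go ahead with your experiment. It's a good first run.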